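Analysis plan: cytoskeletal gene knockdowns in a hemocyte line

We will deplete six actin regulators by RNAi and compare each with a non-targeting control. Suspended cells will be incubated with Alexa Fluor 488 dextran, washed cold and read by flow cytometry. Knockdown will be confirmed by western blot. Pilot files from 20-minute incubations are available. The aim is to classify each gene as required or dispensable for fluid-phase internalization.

The obvious analysis would compare median fluorescence at 20 minutes and call unchanged knockdowns dispensable. However, the cytometer sees only what entered and stayed. Some cells release over a third of their dextran within five minutes, and disrupting actin can slow both directions, concealing a large entry defect.

The primary endpoint will therefore be background-subtracted fluorescence after a 1-minute pulse at 1–2 mg/mL, with each tube timed individually and stopped in ice-cold buffer. Dim signals will be addressed through detection or concentration, with the pulse kept short. Pulses of 3, 5 and 10 minutes will show whether the knockdown-to-control ratio drifts towards one.

Efflux will be measured separately by loading for two hours, washing, and densely sampling a five-minute chase, normalized to each group's starting signal. The initial fractional loss per minute estimates k, and the pulse must stay below 0.2/k. Long loading may underestimate k, and the supporting evidence comes from drugs in one cell line, so we will also check early linearity.

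An early deficit with slower release will be scored as inhibition of both processes.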